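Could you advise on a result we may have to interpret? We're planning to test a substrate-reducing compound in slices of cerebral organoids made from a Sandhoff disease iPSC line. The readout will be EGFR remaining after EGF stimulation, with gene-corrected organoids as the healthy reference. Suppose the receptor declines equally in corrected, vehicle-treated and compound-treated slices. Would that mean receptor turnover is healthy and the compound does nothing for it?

It would establish only that EGFR loss is normal. Flat cultures of homozygous L176F MPS VII neurons pass that same test while failing to lose stimulated coxsackievirus and adenovirus receptor (CAR), a fault that enzyme replacement reverses. Sandhoff organoids may behave differently, so find out before dismissing your compound.

1. Choose neuron-rich slices from all three groups. In the MPS VII case, progenitors show no defect.
2. Confirm that CAR is detectable, then challenge it with canine adenovirus type 2 fiber knob. Run EGF-stimulated and unstimulated slices in parallel.
3. Initially try 200 ng/mL ligand for 15 minutes at 4°C, followed by fresh medium at 37°C. Blot CAR at 0, 0.5 and 2 hours alongside your EGFR series, retiming until corrected slices show clear loss.
4. Should CAR persist, investigate with surface labeling and a lysosomal inhibitor before blaming digestion.

Normal loss of both in vehicle-treated slices clears just that pair. If CAR alone persists, score the compound on whether it brings CAR loss back.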